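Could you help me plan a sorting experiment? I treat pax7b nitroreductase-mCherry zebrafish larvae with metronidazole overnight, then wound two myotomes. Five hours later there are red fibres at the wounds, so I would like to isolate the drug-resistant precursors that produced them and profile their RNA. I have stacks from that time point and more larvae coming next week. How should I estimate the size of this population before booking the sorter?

First establish that the population exists, because those fibres are not evidence for it. They are probably injured fibres that took up mCherry released by killed precursors, although your images cannot exclude earlier labelling. Uptake is an inference, which next week's larvae let you check.

Prepare treated and vehicle groups with wounded and unwounded myotomes. At fixed settings, take stacks of the same myotomes before wounding, at five hours and daily for three days. Exclude fibres already red, along with those that redden early, only at treated wounds, and then fade. Report these separately. Only lasting label gained from about one to two days, as timed in vehicle larvae, suggests precursor-derived repair. Check doubtful cases by imaging every ten minutes for a mononucleate cell merging with a fibre.

Estimate your yield from intact mononucleate precursors, compared with vehicle. Omit fast-moving, debris-laden phagocytes, which could also contaminate a red sorting gate. Use an independent precursor reporter too, since cells that the transgene misses survive unlabelled. Book the sorter only if you find intact survivors.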